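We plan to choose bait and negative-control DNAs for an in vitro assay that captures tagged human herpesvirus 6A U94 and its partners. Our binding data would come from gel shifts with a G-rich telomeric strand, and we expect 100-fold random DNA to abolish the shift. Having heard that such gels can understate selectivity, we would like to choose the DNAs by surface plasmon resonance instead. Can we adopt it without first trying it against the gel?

The planned probe is the G-rich strand, which the 6B protein binds roughly 100-fold more weakly than the C-rich strand. Bench experience suggests that 6A behaves similarly, so the gel alone could lead us to overlook the best bait or reject a useful scrambled control.

Surface plasmon resonance is workable for U94 and can be adopted without a preliminary comparison, although it has not been shown to outperform a carefully titrated gel. What matters is measuring both strands, the duplex and scrambled controls of matching length and composition.

We will immobilize about 60 response units of each biotinylated DNA. In the capture buffer, containing 0.1 M NaCl, we will inject a blank, the tag alone and twofold protein steps from 50 to 800 nM, adjusted to bracket each dissociation constant (Kd). Plateaus will be fitted to R = Rmax × P/(Kd + P), with P the protein concentration, extending injections as needed. Undetectable binding will give a lower bound on Kd.

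We will choose the tightly bound DNA with the largest apparent affinity advantage over its scrambled partner, and use that partner as the negative control.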